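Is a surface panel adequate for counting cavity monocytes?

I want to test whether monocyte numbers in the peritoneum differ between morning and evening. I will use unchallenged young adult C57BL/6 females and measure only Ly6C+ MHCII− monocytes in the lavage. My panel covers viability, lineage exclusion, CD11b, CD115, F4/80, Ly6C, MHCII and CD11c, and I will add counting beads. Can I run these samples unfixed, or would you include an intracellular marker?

Run them unfixed. An intracellular RELMα stain earns its place when you count F4/80-low MHCII+ cells, where the CD115+ CD11c+ subset contains both monocyte-derived macrophages and probable dendritic cells. Your cells are MHCII−, so they never enter that gate. Monocytes also lack RELMα, and staining for it would add nothing to your count.

Exclude dead cells, T cells, B cells, neutrophils, eosinophils and F4/80-high macrophages. Then gate CD11b+ CD115+ Ly6C+ MHCII− cells, convert to absolute numbers with the beads, and compare your two time points directly.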